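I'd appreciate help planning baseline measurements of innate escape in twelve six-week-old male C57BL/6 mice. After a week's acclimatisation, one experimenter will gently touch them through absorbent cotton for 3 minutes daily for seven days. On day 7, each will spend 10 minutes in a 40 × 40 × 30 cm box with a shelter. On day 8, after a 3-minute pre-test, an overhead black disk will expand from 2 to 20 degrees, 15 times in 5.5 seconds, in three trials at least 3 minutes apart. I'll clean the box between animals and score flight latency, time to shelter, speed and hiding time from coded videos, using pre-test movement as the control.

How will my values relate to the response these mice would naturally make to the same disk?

Escape from a looming disk needs no learning, so the obvious reading is that your values will represent these mice's natural response.

However, an innate response can still vary in strength. The superior colliculus pathways that drive escape are modulated by arousal and stress, which repeated gentle handling is intended to reduce. Your mice get seven sessions, ending just before testing, and latency, speed and hiding time are all graded measures sensitive to that state. Pre-test movement cannot correct for this, because it comes from the same handled animals, and a mouse can explore normally while reacting less to a threat.

To measure the shift, randomise additional cages to routine husbandry only, keeping arena familiarisation, transfer and testing identical. Compare first trials separately, since repeated looms cause habituation.

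I would expect your mice still to escape, but probably with later flight and less time hiding, by an amount only that comparison can establish. Your current design gives a baseline for handled mice, which is likely to understate the unhandled response.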